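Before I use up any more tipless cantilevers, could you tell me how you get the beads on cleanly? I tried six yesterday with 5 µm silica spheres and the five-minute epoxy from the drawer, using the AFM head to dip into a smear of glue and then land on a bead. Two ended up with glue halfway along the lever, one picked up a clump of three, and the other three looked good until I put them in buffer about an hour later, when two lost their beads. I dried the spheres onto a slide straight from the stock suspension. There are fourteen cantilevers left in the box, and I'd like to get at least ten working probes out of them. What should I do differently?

Switch to a fresh, slow-setting two-part epoxy and cure it for at least 24 hours before it gets wet. Five-minute epoxy thickens while you work and is still undercured after an hour, which probably explains the lost beads. UV-curing optical adhesive is a good alternative if you have a lamp and need probes the same day.

Wash the spheres three times in ultrapure water by spinning and resuspending, since stock residues weaken the bond. Dilute about a hundredfold in ethanol, sonicate briefly and dry a drop on clean glass. Choose beads with at least a lever's width of clear space around them.

Glue halfway along the lever means the smear was too deep. Scrape it very thin with a coverslip and touch only the lever's end to its edge, approaching in small steps. Dab two or three times on bare glass, until the spot left is smaller than a bead. Then land gently on your sphere, hold for about 30 seconds and lift straight up.

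Practise with yesterday's failed levers, then make just two new probes. After curing, soak them for an hour in buffer, take some curves on glass and check that the beads remain before committing the other twelve. The two levers that shed their beads may also be reusable if their ends are clean and flat.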